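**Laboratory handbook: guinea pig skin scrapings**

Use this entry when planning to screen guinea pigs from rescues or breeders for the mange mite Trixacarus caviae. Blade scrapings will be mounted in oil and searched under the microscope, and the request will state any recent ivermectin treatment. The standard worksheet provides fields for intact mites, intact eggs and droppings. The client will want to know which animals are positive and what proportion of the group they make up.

1. Define fragments before reading and accept them as positive. Scrapings can hold only pieces, presumably cut mites and hatched shells, and the standard worksheet scores these negative. In human scabies this loses up to a third of positives, a figure that may not carry over to guinea pigs.

2. Record five categories, so that either rate can be recovered: mites (mouthparts and most of the body), eggs (complete shells), mite fragments (mouthparts, legs, body pieces, bristles, spines), shell fragments (halves, slivers, scraps) and piled pellets.

3. Have slivers and scraps read twice, because artefacts mimic them.

4. Report rates with and without fragments, and list treated animals apart. Pieces alone are not proof of living mites.

5. Check for any gain over our usual reading. Collect consecutive slides up to 30 to 50 routine positives, and have a blinded colleague list every feature, including on negatives, where any loss would lie.

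6. If two readers agree on fragments in routine negatives, add the categories permanently. If none turn up, continue with the standard worksheet.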